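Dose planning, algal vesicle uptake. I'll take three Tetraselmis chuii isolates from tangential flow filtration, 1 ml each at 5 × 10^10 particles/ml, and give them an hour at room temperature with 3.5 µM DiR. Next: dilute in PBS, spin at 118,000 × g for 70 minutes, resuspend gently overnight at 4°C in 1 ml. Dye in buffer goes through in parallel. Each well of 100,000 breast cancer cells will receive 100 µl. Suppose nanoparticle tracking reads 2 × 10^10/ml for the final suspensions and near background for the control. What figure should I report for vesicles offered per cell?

The relevant concentration is that of the suspension actually added to the cells. At 2 × 10^10/ml, 100 µl contains 2 × 10^9 particles, shared among 100,000 cells. The starting concentration would overstate this dose 2.5-fold.

Dye aggregates could be counted as vesicles. However, 3.5 nmol of DiR weighs about 3.5 µg, enough for roughly 7 × 10^9 solid 100 nm particles only if all of it aggregated and was recovered. The parallel control shows nothing approaching that. It is an imperfect match, since dye without vesicles may stick to the tube or pellet differently, but vesicles also take up dye and leave less free to aggregate. A large contribution is therefore unlikely.

Pelleting could also clump vesicles, so that several register as one, which the dye control would not reveal. Explaining the whole fall in count this way would require complete recovery and an average of 2.5 vesicles per particle. Yet 40% recovery is ordinary after ultracentrifugation, given incomplete pelleting and losses to surfaces, and overnight resuspension favours dispersal. Loss is the likelier main cause, and substantial clumping would appear as a shift towards larger sizes in the tracking data already collected.

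The figure to report is about 2 × 10^4 vesicles offered per cell, or 2 × 10^9 per well, stated as particles measured by nanoparticle tracking after labelling and washing.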